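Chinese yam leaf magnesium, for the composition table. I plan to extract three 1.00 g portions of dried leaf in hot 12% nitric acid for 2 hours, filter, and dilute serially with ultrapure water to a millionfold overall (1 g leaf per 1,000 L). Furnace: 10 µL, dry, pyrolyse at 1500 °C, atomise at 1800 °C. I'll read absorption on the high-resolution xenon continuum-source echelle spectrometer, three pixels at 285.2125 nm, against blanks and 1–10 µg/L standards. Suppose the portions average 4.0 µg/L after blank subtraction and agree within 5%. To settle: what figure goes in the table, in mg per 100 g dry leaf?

The reading of 4.0 µg/L lies within the standards, the blank has been subtracted, and 5% agreement is adequate for a composition table.

Could another leaf component absorb beside the magnesium line and inflate it? Three pixels span roughly 5 pm, whereas the neighbouring iron line near 285.18 nm and sodium line near 285.28 nm lie about 30 and 70 pm away, so the echelle resolves them. Both are also far weaker than the magnesium resonance line, and a millionfold dilution leaves those elements at a few µg/L at most. Broad background is corrected from the surrounding pixels. Overlap is therefore negligible.

The overall dilution is 1,000 L per gram, so 4.0 µg/L × 1,000 L/g = 4,000 µg/g, or 4.0 mg/g. That is 0.40% of dry mass, an ordinary level for leaves.

The table entry is 400 mg magnesium per 100 g dry leaf, as the mean of three portions.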